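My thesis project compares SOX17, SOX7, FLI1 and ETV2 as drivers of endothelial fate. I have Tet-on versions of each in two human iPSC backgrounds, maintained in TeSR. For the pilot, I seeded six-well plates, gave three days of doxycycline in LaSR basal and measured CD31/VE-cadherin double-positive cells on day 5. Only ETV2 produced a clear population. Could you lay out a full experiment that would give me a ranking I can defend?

Build the experiment around replating and base medium, since your pilot could have missed good factors on either count. A sparse passage can move SOX17 from almost no VE-cadherin to a little under half the cells. Plain DMEM/F12 can bring unpassaged ETV2 cultures from about three cells in ten to over nine.

1. Start doxycycline at about 10% confluence. Include near-confluent wells, where ETV2 can do very well.
2. Run every factor in LaSR basal, mTeSR and plain DMEM/F12, keeping maintenance medium and added growth factors fixed. Leave insulin out of DMEM/F12 because it reduces ETV2 conversion. Other factors may prefer other media.
3. In every medium, dissociate cells with Accutase on day 2. Replate at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. Carry undisturbed and uninduced wells too, and try densities on either side.
4. Compare three, four and five days of induction, expecting a smaller gain. Titrate doxycycline, including 500 ng/mL and above.
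5. If CD31 lags, as it does with SOX17, add 25 ng/mL FGF2 from day 2. It mainly supplies that marker, so do not count on it to replace passaging.
6. Compare maintenance in E8, which can outperform TeSR.
7. Score VE-cadherin, CD34 and CD31 separately, because your double-positive gate misses cells lacking CD31. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells).
8. Rank the factors, then confirm hits in your second background. Test acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

Support for replating comes chiefly from SOX17 in a single line, and its mechanism is unsettled. Your undisturbed wells will show whether your lines need it. You can set aside a factor whose expression is verified but which stays low across media, densities and induction lengths.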